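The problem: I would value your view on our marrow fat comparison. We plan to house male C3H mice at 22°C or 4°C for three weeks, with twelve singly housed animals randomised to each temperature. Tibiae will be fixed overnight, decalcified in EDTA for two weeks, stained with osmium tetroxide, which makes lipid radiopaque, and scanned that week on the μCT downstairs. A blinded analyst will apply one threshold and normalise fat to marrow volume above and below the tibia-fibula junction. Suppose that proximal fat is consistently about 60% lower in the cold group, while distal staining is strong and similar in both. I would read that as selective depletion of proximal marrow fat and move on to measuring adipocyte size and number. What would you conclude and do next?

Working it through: Your reading depends on whether cold could change the osmium signal without changing the amount of fat. Randomisation, single housing in both groups and blinded analysis remove the ordinary alternatives, which leaves the things that cold itself brings along.

Cold can alter lipid composition, and osmium reacts with double bonds, so equal amounts of fat need not stain equally. However, you are measuring volume above a threshold, and stained droplets are normally far brighter than their surroundings. Losing 60% that way would take a drastic fall in unsaturation, whereas cooler tissues tend, if anything, towards more. Cold can also cause bone loss and enlarge the marrow space, but your denominator would have to grow two and a half times to explain the result. That is not credible in three weeks.

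Could reagent access differ? Both groups receive the same decalcification, two weeks is ordinarily enough for a mouse tibia, and any thinning of bone in the cold would help the stain enter. Strong distal staining also argues against a general processing failure. Shrunken adipocytes might slip below the threshold and exaggerate the percentage, but that would still reflect lipid loss.

The distal similarity is a little less informative, because tightly packed adipocytes can merge into a solid signal that conceals modest shrinkage. It is unlikely to conceal anything approaching the proximal loss, and your planned cell measurements address it directly. The pattern also fits known marrow biology, which I am drawing on here as background: distal tibial fat is comparatively stable, while proximal fat responds readily to physiological demands.

I would conclude, with good confidence, that cold exposure preferentially depletes proximal marrow lipid, with no detectable distal change. The scans cannot tell you whether the cells became smaller or fewer, and that is exactly what your next step asks. Go ahead and measure adipocyte size and number in the two regions as planned.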